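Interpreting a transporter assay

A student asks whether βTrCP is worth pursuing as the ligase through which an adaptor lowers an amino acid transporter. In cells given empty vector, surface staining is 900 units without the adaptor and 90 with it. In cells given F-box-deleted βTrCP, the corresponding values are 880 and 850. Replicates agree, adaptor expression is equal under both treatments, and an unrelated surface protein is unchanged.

Such data arise when truncated βTrCP occupies its binding partners without connecting them to the rest of the ligase. Trouble comes when nothing is restored, because the construct can miss a dependent target even while protecting a control. Excluding βTrCP then requires knocking out both paralogs, with separate add-backs.

Here, however, the transporter itself returns. Dividing staining without adaptor by staining with it gives ten for empty vector and about one for the construct, with a steady baseline. The student should accept the rescue and pursue βTrCP as the likely ligase.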